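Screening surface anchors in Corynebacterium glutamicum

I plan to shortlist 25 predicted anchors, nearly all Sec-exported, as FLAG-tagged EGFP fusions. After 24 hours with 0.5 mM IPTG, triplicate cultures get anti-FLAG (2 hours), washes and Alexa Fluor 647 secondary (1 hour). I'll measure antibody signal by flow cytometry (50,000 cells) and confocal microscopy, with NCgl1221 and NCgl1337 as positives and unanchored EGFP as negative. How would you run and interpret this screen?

Let's start with what makes the signal. EGFP often matures poorly after Sec export, but we're detecting FLAG, a linear epitope that needs no chromophore. To scramble the ranking, misfolding would have to remove or bury the tag severalfold more for some anchors than others. Most candidates share the passenger and export route, and C. glutamicum has little extracellular protease activity, so we'd expect some lost signal with the strong anchors still standing out. We just mustn't gate on green or divide by it, which would penalise exported fusions.

Could the antibody run out and flatten the ranking? Suppose we stain 10 million cells carrying roughly 1,000 to 100,000 tags each, giving 10^10 to 10^12 sites. At 10 µg/mL in 100 µL, we supply about 4 × 10^12 antibodies, a severalfold to several-hundredfold excess. At roughly 70 nM, binding to exposed tags should take minutes, against the hours allowed. A whole millilitre of dense culture could exhaust the antibody, so we match cell numbers.

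Then there's access. IgG is roughly 10 to 15 nm across, far larger than the mycomembrane's pores, so buried tags stay dark, which suits a surface screen. Damaged cells could stain internally, but a few percent will barely move a median, and propidium iodide will reveal any leakier strain.

So we run it as planned, with FLAG on the predicted outward end, staining unfixed cells cold in BSA with both antibodies in excess. We gate on intact single cells and rank by median Alexa 647 signal above unanchored EGFP, checking that both positives separate clearly. Candidates that beat the negative in all three cultures and show a far-red rim by confocal make the shortlist, even if they're barely green. That supports surface exposure of this fusion, and we then retest the best with the intended cargo.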